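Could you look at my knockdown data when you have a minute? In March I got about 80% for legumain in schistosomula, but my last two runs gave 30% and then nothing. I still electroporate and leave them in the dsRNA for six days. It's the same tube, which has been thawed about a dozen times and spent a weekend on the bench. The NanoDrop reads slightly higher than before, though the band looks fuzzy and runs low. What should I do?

Your dsRNA has almost certainly degraded, so make a fresh batch. A fuzzy band running low means shorter fragments, and the fall from 80% to 30% to nothing fits. The NanoDrop is no reassurance, because fragments and free nucleotides absorb more than intact duplex. Clean dsRNA is fairly tough, so a trace of nuclease or microbial growth probably got to work during that weekend.

For the next run, I would do this:

1. Transcribe from a fresh PCR template, using new water and buffers. Treat with DNase, anneal by heating to about 75 °C for five minutes and cooling slowly, then purify by column or lithium chloride precipitation.
2. Run about 300 ng on a 1% agarose gel beside the old stock. You want one sharp band near the expected size, although dsRNA can run a little slower than the DNA ladder.
3. Freeze single-use aliquots at 1 to 2 µg/µl in nuclease-free water or dilute Tris, ideally at −80 °C. Remake the control dsRNA too if it has had similar handling.
4. Repeat the March conditions exactly, splitting one batch of larvae between fresh legumain dsRNA and irrelevant dsRNA, with three wells each. If you have spare larvae, include the old stock, since fresh working while old fails settles it.

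Should the new material also fail, check whether it survives in your cultures. Incubate some overnight at 37 °C in complete medium and run it beside an unincubated sample. If it disappears, change the serum lot or reduce the serum, and replenish the dsRNA every two days. If it survives, rerun your March cDNA, if you still have it, to check the qPCR, and try a proven dsRNA such as cathepsin B to check delivery.

I can only go on the figures you've quoted, but I would record the last two runs as reagent failures and keep the March result, pending repeats with the new stock.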